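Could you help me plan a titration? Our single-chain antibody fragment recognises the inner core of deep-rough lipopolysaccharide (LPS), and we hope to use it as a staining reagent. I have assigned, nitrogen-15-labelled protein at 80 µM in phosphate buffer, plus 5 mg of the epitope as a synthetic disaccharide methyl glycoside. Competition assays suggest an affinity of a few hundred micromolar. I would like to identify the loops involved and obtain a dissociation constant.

An ordinary titration to saturation will suit your sample.

Ligand choice becomes a concern with intact rough LPS. Its acyl chains make it poorly soluble, so the protein may encounter far less than you add. In that case, one starts with smooth LPS, whose O-antigen helps dispersal, and avoids fitting an affinity. Your disaccharide has no acyl chains and forms no micelles. Everything you add is available, so use it as planned.

1. Prepare a 50 mM stock in the protein's buffer. Check its concentration by quantitative proton NMR and match the pH, since an acidic sugar could otherwise move peaks without binding.
2. Record a reference HSQC of the protein alone.
3. Repeat it at about 0.05, 0.1, 0.2, 0.4, 0.8, 1.6 and 3 mM ligand, keeping the temperature constant and accounting for dilution.
4. Follow positions and intensities. Peaks that travel steadily along straight lines are consistent with simple binding in fast exchange. List any that broaden away separately.
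5. Combine the changes as Δδ = √(ΔδH² + (0.14ΔδN)²). Mark residues above twice the standard deviation on your antibody model, and check that they lie together.
6. Fit well-resolved, fast-exchange peaks to Δδ = Δδmax × [(P + L + Kd) − √((P + L + Kd)² − 4PL)]/(2P), where P and L are total protein and ligand concentrations. Share Kd across residues and give each its own Δδmax.
7. Inspect the residuals and confirm that the curves approach a plateau. Add more sugar if they are still climbing steeply.

Report the constant as the affinity for the disaccharide, because binding to whole LPS on a cell surface may differ.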